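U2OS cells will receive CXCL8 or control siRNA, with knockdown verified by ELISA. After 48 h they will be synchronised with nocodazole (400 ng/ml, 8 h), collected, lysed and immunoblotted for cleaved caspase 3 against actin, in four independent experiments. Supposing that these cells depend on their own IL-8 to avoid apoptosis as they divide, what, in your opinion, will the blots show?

Let's put the clocks side by side. U2OS cells cycle in roughly 24–30 hours, while siRNA takes about a day to deplete IL-8. We therefore expect many cells to attempt division short of IL-8 before we add nocodazole. Eight hours of drug then traps roughly a quarter to a third of the population in mitosis. That is only enrichment, but cleaved caspase 3 starts from a low background, so a dying minority should be visible.

Could nocodazole kill enough controls to hide the difference? Our dose, about 1.3 µM, fully blocks spindle assembly, but trapped cells will have waited only about four hours on average. Death from arrest alone usually takes considerably longer, so we should be far from a ceiling.

Could we lose the signal during collection? Mitotic and apoptotic cells both detach easily, so discarding the medium would remove the cells we want. Pooling floating and attached cells takes care of that.

We should see stronger cleaved caspase 3 bands, at about 17 and 19 kDa relative to actin, after CXCL8 knockdown, with faint bands in controls. That would support a survival role for IL-8, although the blot alone won't tell us when in the cycle the cells died.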